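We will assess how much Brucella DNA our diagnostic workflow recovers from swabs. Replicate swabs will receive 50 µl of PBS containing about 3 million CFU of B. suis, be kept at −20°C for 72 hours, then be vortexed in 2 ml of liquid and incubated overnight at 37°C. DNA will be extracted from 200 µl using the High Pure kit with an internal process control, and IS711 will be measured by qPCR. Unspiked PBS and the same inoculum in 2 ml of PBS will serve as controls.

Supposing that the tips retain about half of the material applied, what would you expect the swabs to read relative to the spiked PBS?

I'll start with the amounts. Three million CFU in 2 ml puts about 300,000 in the 200 µl extracted from the control, against 150,000 from a swab that releases half. At a few femtograms per genome, that is roughly a nanogram of DNA or less, far below the column's capacity. With several IS711 copies per genome and about a twentieth of the eluate per reaction, I get roughly 50,000 to 100,000 targets. That is comfortably quantifiable, so neither saturation nor the detection limit should hide a twofold difference.

Could the freezing cost me signal? It may kill some of the bacteria, but qPCR counts DNA from dead cells too, and extracting the suspension directly captures DNA that has leaked out. To rival the loss on the tip, damage would have to destroy something like half of the short target sequences. Three days at −20°C on a clean swab, with nucleases almost inactive, should destroy very few.

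I also wonder about growth overnight. Brucella doubles roughly every three to four hours in rich medium, so a night in broth could raise the signal tenfold or more after a lag, swamping the retention loss. That requires nutrients, though. The liquid isn't named, but the PBS control suggests that it is PBS too, in which the cells have almost nothing to grow on. Both tubes should then keep about the number of genomes they started with.

So, with PBS as the eluent and both tubes incubated alike, I expect the swabs to read about 50% of the spiked PBS, or roughly one cycle later in Cq. The internal process control should read about the same in both, since it doesn't experience retention on the tip, and the unspiked PBS should be negative.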